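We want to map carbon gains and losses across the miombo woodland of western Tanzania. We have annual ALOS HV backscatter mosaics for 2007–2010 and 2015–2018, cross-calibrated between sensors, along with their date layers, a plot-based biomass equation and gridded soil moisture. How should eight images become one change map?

A mosaic joins paths imaged on different days, so brightness combines biomass, moisture and the provider's adjustments. The resulting stripes may therefore track moisture only weakly and survive regression on it.

Differencing leaves real change plus an offset shared within each path combination. Since broad-scale real change is small, unusual combinations expose bad acquisitions.

Hence, compute 100 × (late − early) / (early × years elapsed) in linear power for all 16 year pairs. Mask path combinations whose change quartiles fall outside the local 10th–90th percentiles. Composite each period, weighting years by their surviving pairs per pixel, then convert to biomass and subtract.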